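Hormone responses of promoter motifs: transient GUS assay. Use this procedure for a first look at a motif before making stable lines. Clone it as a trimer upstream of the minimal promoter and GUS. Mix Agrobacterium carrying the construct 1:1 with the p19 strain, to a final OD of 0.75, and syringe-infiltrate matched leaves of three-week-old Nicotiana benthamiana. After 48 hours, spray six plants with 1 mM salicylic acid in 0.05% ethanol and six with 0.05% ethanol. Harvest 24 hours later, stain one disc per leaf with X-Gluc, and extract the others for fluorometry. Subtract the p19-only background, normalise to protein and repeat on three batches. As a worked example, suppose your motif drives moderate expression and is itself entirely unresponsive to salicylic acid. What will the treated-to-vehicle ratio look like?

The reading depends on how much T-DNA reaches the plant nuclei, how actively it is transcribed, and how much GUS has accumulated by harvest. An unresponsive motif is transcribed at the same rate in both groups, so any difference would have to come from the assay itself.

Salicylic acid can inhibit Agrobacterium growth and virulence gene expression, and it induces plant defences, so you might expect it to depress the signal from any construct. That would matter if it were applied before or during infiltration. Here, both groups have had 48 identical hours, by which time most of the effective T-DNA transfer has occurred, and expression from those copies no longer needs the bacteria. GUS is also stable, so the enzyme made before spraying persists through the final day, while p19 suppresses silencing in both groups. A single 1 mM spray is normally well tolerated by these leaves. Losing some late transfer would therefore have only a small effect on the total.

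The ethanol is matched, and moderate expression should sit well above the p19-only background, so subtraction will not make the ratio unstable. Individual leaves will vary, and single batches may land on either side of equality. Use the fluorometry for the comparison, since staining is only qualitative.

Expect similarly blue discs in both groups and a treated-to-vehicle ratio close to 1, with no consistent induction across the three batches.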